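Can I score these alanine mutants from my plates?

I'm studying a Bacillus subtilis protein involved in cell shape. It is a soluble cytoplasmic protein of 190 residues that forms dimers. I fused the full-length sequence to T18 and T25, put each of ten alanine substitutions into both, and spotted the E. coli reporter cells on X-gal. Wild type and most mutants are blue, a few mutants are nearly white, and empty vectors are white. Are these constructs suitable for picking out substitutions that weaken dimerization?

Yes, keep your full-length constructs.

Full-length fusions become a concern when a membrane protein self-associates through its periplasmic domain. Defective mutants can then remain strongly positive, possibly because the anchor concentrates the fusions or because endogenous partners bridge them. The remedy there is to remove the anchor and express the tagged domain in the cytoplasm.

Your protein is already soluble and cytoplasmic. It has no anchor to remove and no contact with periplasmic partners. Cutting it down would only risk damaging the fold or losing part of the interface, so proceed in the ordinary way.

1. Sequence both plasmids for each mutant, cotransform the cya reporter strain afresh, and pick several independent colonies.
2. Spot equal amounts of culture with wild type and empty-vector controls on the same plate. Overnight growth at 30°C with 40 µg/mL X-gal and 100 µM IPTG is a reasonable starting condition.
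3. Photograph all spots at the same time, since weak positives darken with longer incubation. If you need a ranking, measure β-galactosidase activity in liquid cultures.
4. Immunoblot both fusions from every pale pair. A degraded protein gives a white spot regardless of its ability to bind.
5. Score reproducibly pale mutants with normal protein levels as candidates for weakened dimerization. Describe the blue ones as having no detectable defect, since plates can miss small changes.
6. Confirm representatives of each class independently, for example by size-exclusion chromatography of purified protein. Circular dichroism can help you check that a substitution has not simply unfolded it.

Finally, test the alleles for complementation in B. subtilis if you want to connect dimerization to cell shape. The plates report association, so the effect on function needs its own experiment.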